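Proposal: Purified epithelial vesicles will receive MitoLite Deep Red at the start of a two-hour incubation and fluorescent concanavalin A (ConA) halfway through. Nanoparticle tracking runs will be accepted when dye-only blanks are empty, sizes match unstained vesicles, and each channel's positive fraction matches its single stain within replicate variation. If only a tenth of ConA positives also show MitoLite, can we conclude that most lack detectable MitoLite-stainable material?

Review: Dye aggregates could swell the ConA count, but the requirement for empty blanks answers that concern. The claim also depends on reading one probe's absence on particles occupied by a second, and neighbouring probes can suppress each other despite having different targets. ConA added together with MitoLite can remove nearly all MitoLite detection, possibly by obstruction or quenching, making overlap seem rare.

For that to explain this result, MitoLite positives would have to go missing from the dual-stained tube. Here MitoLite has an hour alone with the vesicles, the order known to preserve most of its signal, and every accepted run shows agreement with the single stains. A loss large enough to turn a majority into a tenth could not pass.

The conclusion would be sound as worded. Run the protocol as proposed.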